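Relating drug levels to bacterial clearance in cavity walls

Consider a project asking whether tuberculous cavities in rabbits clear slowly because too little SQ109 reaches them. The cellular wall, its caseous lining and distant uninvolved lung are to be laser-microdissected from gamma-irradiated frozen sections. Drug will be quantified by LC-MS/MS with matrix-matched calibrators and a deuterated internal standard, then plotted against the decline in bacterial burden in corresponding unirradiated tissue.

The concentrations must be put on a common footing before they are plotted. Microdissected cellular rims yield SQ109 values about one-tenth of those from whole cellular lesion homogenates, while uninvolved lung yields about 40 percent of its homogenate value. The resulting fourfold bias could make slow clearance look like a consequence of low exposure. Standards introduced at extraction cannot register drug already lost or left in the tissue. Cavity walls need their own measured factor, since they may differ from other lesion rims.

First, minimize bench time and optimize extraction, judging progress by a narrowing gap. Discrepancies of the size given persist nonetheless, and their mechanism has not been identified. Freeze caseum promptly. It loses nearly all its SQ109 within a week ex vivo, although loss during short handling has not been demonstrated.

Second, locate the shortfall in each tissue. From a few dosed animals, assay a homogenate, a directly extracted section and an adjacent microdissected section, with the same anatomy and irradiation. Low values after microdissection alone suggest handling, while low values in both sections suggest sectioning, extraction or calibration. Add an unirradiated homogenate to assess irradiation.

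Third, and most important, fit H = F × L separately for each tissue, where H is the unirradiated homogenate concentration and L is the microdissected concentration in the same animal. Multiply that tissue's readings by F. Trim the reference tissue to match the dissected layer, because using a whole cavity could conceal a real gradient. Scaled values should track homogenates across animals and sampling times. Such agreement establishes consistency alone, as the homogenates are presumed correct.

Fourth, where the caseous lining cannot be homogenized separately, assign it the cellular wall factor. This substitution is unvalidated, so repeat the exposure-clearance analysis across a plausible range of factors. Report a link between low SQ109 and slow clearance only if it survives scaling and holds across that range.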